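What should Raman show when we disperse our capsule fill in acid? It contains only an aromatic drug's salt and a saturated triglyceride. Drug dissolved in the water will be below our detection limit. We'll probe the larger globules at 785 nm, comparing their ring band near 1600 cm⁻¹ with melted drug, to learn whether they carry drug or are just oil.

Background from the surrounding solution is the obvious concern, but yours will be too dilute to register. You are, though, relying on one band, and things that share a band get mistaken for each other. An unreferenced polymorph can mimic the melt in this way, even keeping a droplet's shape, and so be wrongly called amorphous.

That matters only when the look-alikes would lead to different answers. You're asking whether drug is present, and crystalline, amorphous and oil-dissolved drug all mean yes. Saturated triglyceride has no aromatic ring to supply that band.

Go ahead as planned. Expect a distinct ring band from drug-rich globules and only the triglyceride spectrum from plain oil, and report those with the band as containing drug.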